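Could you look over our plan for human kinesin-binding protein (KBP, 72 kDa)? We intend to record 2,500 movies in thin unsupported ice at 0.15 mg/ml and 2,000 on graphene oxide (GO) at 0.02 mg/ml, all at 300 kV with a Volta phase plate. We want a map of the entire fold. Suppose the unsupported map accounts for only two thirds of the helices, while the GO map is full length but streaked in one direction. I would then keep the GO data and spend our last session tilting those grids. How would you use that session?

Hold that session until you have reprocessed the unsupported data. Under your conditions, roughly a fifth of the KBP particles in unsupported ice are intact. The partial majority dominates the map, so you would not see them there. They adopt a broad range of orientations, including those scarce on GO, where nearly all particles are intact but their views are biased. Dropping the unsupported movies would throw away the views you need.

1. Go back to the full unsupported particle stack. The subset behind your short map may already exclude the intact particles.
2. Run 2D classification and remove the dominant partial classes, however good they look.
3. Classify the remainder in 2D again, with more classes. This matters most, because it lets rare complete views form their own averages.
4. Keep every sharp, complete class, even a sparsely populated one, using the GO averages to recognize the whole molecule. Make this selection in 2D, since limited evidence suggests that 3D classification separates the two forms less accurately.
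5. Merge these particles with the intact GO particles and refine them together. With enough unsupported particles, the streaked map becomes isotropic.
6. Confirm that the recovered classes add views that are rare on GO, that directional resolution improves and that the formerly absent helices stay clear.

If you recover too few intact particles, use the session for more untilted, unsupported data. Holey gold at 0.3 mg/ml works and can provide over half of your final particles. Choose thin ice, because thicker ice gives unusable classes.

Tilting costs signal, although it can improve maps of proteins below 100 kDa. Reclassify first, and collect a trial set at 30–35° only if the unsupported particles cannot supply the missing views.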